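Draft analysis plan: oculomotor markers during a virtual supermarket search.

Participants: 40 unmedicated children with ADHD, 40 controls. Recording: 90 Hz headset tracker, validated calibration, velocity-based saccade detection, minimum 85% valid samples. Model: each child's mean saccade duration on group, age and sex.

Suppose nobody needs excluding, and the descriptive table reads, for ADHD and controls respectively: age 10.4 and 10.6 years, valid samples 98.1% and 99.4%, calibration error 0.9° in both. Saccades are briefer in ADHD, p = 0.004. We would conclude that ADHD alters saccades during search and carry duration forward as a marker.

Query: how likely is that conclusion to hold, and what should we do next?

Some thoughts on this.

Medication is excluded, age is closely matched and modeled, and equal calibration error makes spatial accuracy an unlikely explanation. Sampling at 90 Hz is coarse, giving one sample every 11 ms and only a few per saccade, but coarseness alone should affect both groups similarly.

Valid samples look similar too, until expressed as loss. The ADHD group loses 1.9% and the controls 0.6%, roughly a threefold difference that the 85% threshold leaves untouched. A velocity detector needs neighboring samples, so one missing sample can truncate a saccade or split it into two short events. Longer saccades are also more likely to contain a gap and be discarded. Each outcome lowers mean duration in the group with more loss.

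Could so little loss matter? If dropouts were scattered independently, a saccade spanning five samples would be hit about 9% of the time in ADHD and 3% in controls. That could shift the mean by a millisecond or more, enough to matter when each child contributes many saccades. Loss confined to long blinks would matter less, while loss concentrated during rapid movement would matter more. The small p value cannot distinguish this systematic bias from physiology.

The conclusion is therefore doubtful as written, with a substantial chance that tracking loss explains some or all of the difference. The next step is to impose gaps resembling those in the ADHD recordings, matched in frequency, length and relation to movement, on the raw control recordings until total loss is equal, then rerun the same detector and model. If the difference largely disappears, it should be read as a measurement artifact. Duration should advance as a candidate marker only if the difference survives.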